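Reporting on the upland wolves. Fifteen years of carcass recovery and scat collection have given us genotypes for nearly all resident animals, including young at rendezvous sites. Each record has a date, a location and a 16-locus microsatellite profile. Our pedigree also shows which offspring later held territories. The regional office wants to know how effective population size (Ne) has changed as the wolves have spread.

1. Split the records into five-year periods, so that each covers one generation.
2. Simulate known relatives from our allele frequencies to set a first-degree threshold, such as 0.45, because resolution depends on the markers.
3. Remove one animal from each qualifying pair found within one home range, about 10-15 km. This targets offspring still at home.
4. Resist widening that distance for safety. Fewer siblings should mean higher Ne, yet with almost everyone genotyped, a 25 km cutoff can give an estimate around 40% below the 10 km one. Losing settled neighbours may be responsible, but the cause is untested and the evidence narrow.
5. Run COLONY's full-likelihood analysis with the appropriate mating system at several distances. Report every estimate and sample size, since a change of cutoff can masquerade as a trend.
6. Calculate Ne = (kN − 1)/(k − 1 + V/k) as a benchmark. N counts territorial adults, while k and V are the mean and variance of territory-winning offspring over completed lives. Expect roughly the number of packs.
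7. Keep the distance that best follows this benchmark in each period's final years, which dominate samples during growth.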